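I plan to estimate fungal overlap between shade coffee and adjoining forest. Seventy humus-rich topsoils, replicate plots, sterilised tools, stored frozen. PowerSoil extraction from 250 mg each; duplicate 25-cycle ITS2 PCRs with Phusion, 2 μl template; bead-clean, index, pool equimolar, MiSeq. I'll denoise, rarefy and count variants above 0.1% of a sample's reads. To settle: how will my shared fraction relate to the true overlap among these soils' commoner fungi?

Amplicon sequencing shares out reads roughly according to the ITS2 copies entering each PCR, weighted by amplification efficiency. Lysis, rDNA copy number and primer match favour some fungi, but a given variant is favoured in much the same way in coffee and forest, so the habitats remain comparable.

Could fungal DNA from the kit, reagents or bench create false sharing? It would turn up in both habitats, but to be counted it would have to supply more than one template in a thousand. As a rough estimate, 250 mg of humus-rich topsoil holds ten million to a billion fungal ITS copies, so 2 μl of a 100 μl eluate should carry around a hundred thousand or more. A single contaminant would need at least a hundred or so copies per reaction, whereas background is typically a few to tens of copies, spread over several variants. It amplifies alongside the soil DNA and stays well below my cutoff, so it won't move the overlap.

My shared fraction should therefore be a reasonable estimate of the true overlap among the commoner fungi that these primers amplify. I'll calculate it as the variants passing the cutoff in both habitats divided by those passing in either, using equal numbers of samples per habitat and resampling plots to gauge uncertainty. A shared variant will mean one that is common in at least one soil from each habitat.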